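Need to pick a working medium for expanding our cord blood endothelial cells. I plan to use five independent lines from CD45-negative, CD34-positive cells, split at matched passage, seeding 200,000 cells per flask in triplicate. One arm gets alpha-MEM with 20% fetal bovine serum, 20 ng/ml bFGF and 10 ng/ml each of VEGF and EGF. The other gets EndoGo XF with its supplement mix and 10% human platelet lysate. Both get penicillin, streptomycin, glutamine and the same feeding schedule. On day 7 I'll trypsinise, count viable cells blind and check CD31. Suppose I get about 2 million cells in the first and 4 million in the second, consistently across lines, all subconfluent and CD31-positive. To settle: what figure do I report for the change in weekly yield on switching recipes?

Let's put the numbers up first. From 200,000 cells, we get a tenfold expansion in the serum recipe and twentyfold in the new one, or about 3.3 versus 4.3 doublings.

Now, trypsinising and counting was built for adherent monolayers that release as single cells and still have room to grow. Do ours qualify? Endothelial cells detach readily, both arms are subconfluent, and both remain CD31-positive. To create the whole gap through poor recovery, we would have to lose half the cells in the serum arm in every line, which would be obvious from a look at the harvested flasks.

Could the platelet lysate be responsible for the gain? It could supply much or even all of it. But we are choosing between complete recipes, and the lysate comes with the switch. Its contribution would matter only if we credited the gain to EndoGo XF alone.

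So we report about a twofold weekly yield of viable cells, a 100% increase, or 2 million extra cells per flask at this seeding density and passage. We take the interval from the five paired line ratios, attribute the gain to EndoGo XF with its supplements and 10% platelet lysate, and choose that recipe on yield.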